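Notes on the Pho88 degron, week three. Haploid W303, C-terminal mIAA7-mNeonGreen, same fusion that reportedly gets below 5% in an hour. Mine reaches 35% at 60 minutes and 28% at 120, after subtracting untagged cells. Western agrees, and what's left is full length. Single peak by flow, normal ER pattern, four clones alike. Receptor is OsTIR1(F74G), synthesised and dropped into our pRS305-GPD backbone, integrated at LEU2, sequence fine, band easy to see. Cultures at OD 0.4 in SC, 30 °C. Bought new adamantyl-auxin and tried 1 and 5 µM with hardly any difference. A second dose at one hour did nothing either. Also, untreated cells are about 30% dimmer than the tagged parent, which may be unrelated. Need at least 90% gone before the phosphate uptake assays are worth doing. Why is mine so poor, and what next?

My best bet is too much receptor, since the same fusion works elsewhere and more ligand changes nothing. The very strong GPD promoter can leave more target than the moderate ADH1, possibly because excess receptor occupies target and ubiquitin ligase separately instead of bridging them. It also raises basal degradation, which would explain the 30% dimming.

I'll put the receptor into the tagged parent under ADH1 and the weaker RNR1, checking for single copies because pRS305 can integrate in tandem. The effect varies by target, so I'll compare both with GPD at 0, 30, 60 and 120 minutes in 0.5 µM adamantyl-auxin, and keep whichever leaves least Pho88 with acceptable basal loss. Over 90% gone within an hour is realistic with ADH1. I'll also request the published strain, so I can try their receptor in my parent.

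Meanwhile I'll compare the entire translated ORF with the published one and remove any nuclear localisation signal or extra tag. An NLS would pass sequencing and give a strong band while keeping the receptor away from most of the ER. Cortical ER signal outlasting the nuclear rim would support this, though diffusion could blur the difference.

If less receptor doesn't help, the next candidate is synthesis balancing slow degradation. I'll add 100 µg/mL cycloheximide at 60 minutes and follow another hour, alongside a control without ligand. A renewed fall points to resynthesis, and a flat line to an inaccessible pool.

If I still can't reach 90%, I'll add Tet-off repression of PHO88 and give doxycycline a few hours before ligand. The uptake assays will need a ligand-treated, receptor-only control.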